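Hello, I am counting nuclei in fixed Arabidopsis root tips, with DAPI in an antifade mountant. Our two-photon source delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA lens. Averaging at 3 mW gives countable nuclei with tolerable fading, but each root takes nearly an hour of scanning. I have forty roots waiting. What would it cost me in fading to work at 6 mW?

Plan on 6 mW with about a third of the frames. The familiar cubic rule predicts eightfold faster bleaching, but it is a poor default for DNA stains. Here, expect bleaching to follow an exponent between 1 and 2, and signal about 1.7. Doubling power then speeds fading 2–4 times and raises signal about 3.2 times, leaving 0.6–1.2 times the bleaching per finished image. Allow for 1.2. Support for these values is thin, so first compare fading rate divided by signal per frame on fresh roots at 3, 4.5 and 6 mW.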